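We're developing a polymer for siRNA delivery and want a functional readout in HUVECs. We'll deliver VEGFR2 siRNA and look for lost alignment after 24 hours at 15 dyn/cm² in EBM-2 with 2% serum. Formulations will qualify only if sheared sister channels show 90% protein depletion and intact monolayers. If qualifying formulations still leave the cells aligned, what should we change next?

Poor endosomal escape would be most people's guess, but 90% depletion would mean that the cargo is arriving.

You are, however, judging a tool by a downstream behaviour, which works only if that behaviour requires the target under your assay conditions. Such requirements can come and go with the cells' environment, making an effective tool look useless.

Here you could discard a good polymer because of the liquid in the flow loop. HUVECs in EBM-2 with 2% serum align and elongate despite VEGFR2 knockdown, even though flow activates the receptor in that medium. In M199 the knockdown hinders both, with no need for growth supplements. Support for this is still narrow, and the mechanism is unknown.

Leave the chemistry alone and change to M199 with 2% serum and antibiotics four hours before shear. Keep an EBM-2 arm from the same donor, with polymer carrying non-targeting siRNA in both. If you must stay in EBM-2, deliver Tie-2 siRNA instead, since alignment and elongation require Tie-2 in both media.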